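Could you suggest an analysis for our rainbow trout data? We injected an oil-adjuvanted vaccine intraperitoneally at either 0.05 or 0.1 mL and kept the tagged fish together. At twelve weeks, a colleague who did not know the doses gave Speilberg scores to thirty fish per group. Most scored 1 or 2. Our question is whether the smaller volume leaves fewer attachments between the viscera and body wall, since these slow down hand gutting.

Use the Speilberg scores as they stand. They can mislead when low values are taken to mean that trout have few side effects of any kind, because pigment, abdominal fluid and microscopic lesions can occur without adhesions. Your question concerns the adhesions themselves, and those are what the scale grades.

1. Tabulate the number of fish at each grade for each volume, and give the medians and interquartile ranges.
2. Compare the two groups with a Mann–Whitney test that allows for ties. The grades are ordered categories, and many of your fish share the same one.
3. Show the size of the difference by estimating the probability that a randomly chosen low-dose fish scores below a high-dose fish, counting ties as half. Add a confidence interval. A value of 0.5 means that neither group tends to score lower.

Word the conclusion as a comparison of adhesion severity at twelve weeks. If the interval is wide, say that the difference remains uncertain. You need no additional scoring to answer this question.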